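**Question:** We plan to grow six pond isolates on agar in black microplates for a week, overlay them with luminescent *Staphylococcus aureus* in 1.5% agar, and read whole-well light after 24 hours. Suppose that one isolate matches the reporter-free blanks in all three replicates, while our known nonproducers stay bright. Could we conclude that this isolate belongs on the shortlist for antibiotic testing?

**Best answer:** Your inhibitor has to travel through a gel, and anything crossing a matrix may miss the targets farthest in. Thick slices of fixed tissue, for instance, are poorly digested by one DNA-cutting enzyme, possibly because it struggles to get inside. In agar overlays, reporter cells can survive around the well's edge, probably beyond the antibiotic's reach, and their glow makes a producer look inactive.

For that to mislead you, though, there must be light left over. Survivors can only raise a reading, and the wells you describe are already at background. Rims might occur elsewhere on the plate, but they cannot have made these wells dark.

So yes, shortlist it on the overlay result. Send it for the independent confirmation that any prescreen hit gets, such as an inhibition zone test.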